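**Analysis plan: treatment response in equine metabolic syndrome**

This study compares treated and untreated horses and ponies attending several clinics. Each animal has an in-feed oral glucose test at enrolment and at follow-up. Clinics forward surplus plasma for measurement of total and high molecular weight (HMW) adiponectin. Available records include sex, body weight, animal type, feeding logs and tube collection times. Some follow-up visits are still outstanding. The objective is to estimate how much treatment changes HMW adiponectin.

**1. Eligible samples.** Only plasma drawn before the test meal will enter the primary analysis. The meal can increase HMW adiponectin by about a fifth to a half in two hours, with little movement in total adiponectin. Accepting any surplus tube could therefore create a false improvement when a post-test sample follows a resting one, or a false decline in the opposite order.

**2. Audit.** Before examining concentrations, we will match tube times to feeding logs and classify every sample as pre-meal, post-meal or unknown. The last two classes will be replaced with stored pre-meal plasma or, where the visit window allows, a fresh resting sample. Pairs that cannot be repaired will be listed separately, with a statement that treatment and sampling effects are confounded.

**3. Outstanding visits.** Clinics will follow identical preparation each time, withholding hay and concentrates for three hours or more and allowing no lush grazing beforehand. Blood for adiponectin, insulin and glucose will be taken immediately before the meal. A second draw at two hours will supply insulin and glucose.

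**4. Primary comparison.** We will compute follow-up minus enrolment concentration for each animal and compare these changes between groups, reporting a confidence interval. HMW-to-total ratios will come from the same pre-meal tubes.

**5. Bias assessment.** For animals with both tubes from one visit, we will compute two-hour minus pre-meal HMW adiponectin. These differences will undergo a Wilcoxon signed-rank test, and their median will be presented beside the treatment estimate.

**6. Excluded approaches.** We will not convert post-test values by a constant, because responses vary widely and are absent in about a third of animals. We will not correct them using insulin dysregulation or glucose and insulin responses, which are not known to predict the rise. Nor will we substitute two-hour samples throughout, since larger rises in mares, ponies and lighter animals can distort group comparisons even under uniform timing.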